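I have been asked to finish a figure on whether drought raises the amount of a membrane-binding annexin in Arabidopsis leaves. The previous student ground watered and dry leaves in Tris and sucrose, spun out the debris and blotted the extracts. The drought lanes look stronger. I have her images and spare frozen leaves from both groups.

Her buffer lacked detergent, so the spin was really a fractionation. If drought releases annexin from material that sediments, those lanes would darken without any extra protein. I don't know whether that happens in these leaves, so I need to measure it. I'll boil ground tissue in SDS and blot it uncleared. I'll also repeat her spin, resuspend each pellet to its supernatant's volume, load equal volumes and compare P/(P + S), the pellet's share of the signal. I'll only write "increased abundance" if the uncleared total rises.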